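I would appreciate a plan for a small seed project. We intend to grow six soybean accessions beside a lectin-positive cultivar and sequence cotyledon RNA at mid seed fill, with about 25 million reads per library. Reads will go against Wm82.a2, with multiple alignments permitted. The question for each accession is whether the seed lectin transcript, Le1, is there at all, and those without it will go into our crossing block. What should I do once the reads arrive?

Go straight to Le1 after routine read trimming and alignment. Soybean cotyledon data processed this way can mislead when the product is a genome-wide list of expression changes, since ribosomal DNA annotated as genes can account for a sizable share of the hits in one direction. Such a list needs a sequence search for those models. Your decision rests on the presence of one known protein-coding message, and the ordinary approach answers that.

Begin with the lectin-positive cultivar, which should show strong coverage across Le1 at this stage. Next, confirm that each accession has plenty of reads from other seed-fill genes, such as those for storage proteins, so that an empty locus cannot be blamed on a failed library or very young seed. Then count the Le1 reads and view them in a genome browser, making sure that they include reads that distinguish Le1 from related lectin genes.

Mark accessions with convincing coverage as having the transcript, and move those with sound libraries and no detectable Le1 into the crossing block.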